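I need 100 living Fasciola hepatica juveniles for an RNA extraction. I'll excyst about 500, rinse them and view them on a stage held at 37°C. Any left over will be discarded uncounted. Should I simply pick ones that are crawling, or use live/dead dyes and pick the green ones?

Best answer. People often worry that cooling makes juveniles too sluggish to pick, but your heated stage covers that.

Using behaviour to judge life and death does resemble a familiar shortcut, in which a sign exaggerates an outcome because it also occurs without it. Drug-treated juveniles can be motionless yet alive for days at a thousand times the motility IC50. That is why even complete, potent immobilisation is reported as motility inhibition, and killing claims need a viability test.

That error requires someone to count still flukes as dead. You draw no conclusion about the still ones, and a crawling fluke is certainly alive. Overlooking a resting animal costs you nothing. Skip the dyes, pipette out 100 active crawlers, and extract your RNA as usual.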